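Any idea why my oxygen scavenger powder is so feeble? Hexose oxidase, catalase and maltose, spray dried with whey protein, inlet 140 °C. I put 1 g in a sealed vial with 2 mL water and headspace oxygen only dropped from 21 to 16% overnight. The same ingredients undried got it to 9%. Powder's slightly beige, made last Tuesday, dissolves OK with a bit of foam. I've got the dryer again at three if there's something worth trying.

My best bet is heat damage to the hexose oxidase, so use the three o'clock slot for a cooler run. These are the suspects, in order:

1. The powder got too hot. Try an inlet of 110 to 120 °C, adjusting the feed for a 55 to 60 °C outlet, and empty the collector promptly. Add trehalose at about the weight of the whey.
2. The reaction started in the feed, making acid and peroxide that damage both enzymes. Leave the maltose out today and blend it in dry afterwards. If it must be co-dried, add it to ice-cold feed at the last moment.
3. Maltose is reacting with the proteins, which would explain the beige unless your whey started that colour. Dry blending helps here too, as does cold, airtight storage with desiccant.

Before three, dissolve some powder and compare its pH with the fresh mix. A lower value suggests premature reaction. Adjust to about pH 6, split it, and add fresh oxidase, fresh catalase or nothing. Follow dissolved oxygen for ten minutes if you have a probe. Whichever enzyme restores uptake is the one to double today. A positive peroxide strip on the unspiked portion points to weak catalase.

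Shake tonight's vials and use 0.1 M phosphate near pH 6.3, including in the undried control, since acid buildup can stall uptake. If the powder is still weak, freeze-dry the enzymes with trehalose and blend.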